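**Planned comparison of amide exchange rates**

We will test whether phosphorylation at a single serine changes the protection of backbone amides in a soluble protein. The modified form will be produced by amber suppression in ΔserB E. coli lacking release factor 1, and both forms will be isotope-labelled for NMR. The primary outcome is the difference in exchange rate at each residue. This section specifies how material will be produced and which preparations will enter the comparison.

The phosphoprotein will be labelled at low density in complete medium at 37°C. Cultures will be seeded 1:100 from an overnight non-inducing starter, induced with 0.11 mM IPTG at OD600 about 0.8, and harvested about 4 hours later. In B95(DE3) ΔA ΔfabR ΔserB, this gives roughly 80–90% phosphorylation or better, whereas high-density labelling gives good yields of full-length reporter that mostly lacks phosphate. Such material would make the two forms look misleadingly alike, so yield will not qualify a batch.

Phosphorylation of our protein will be treated as unknown until measured in a small, identically grown unlabelled culture. We will calculate shifted intensity divided by total intensity on a Phos-tag gel, alongside an unphosphorylated control. A large unshifted share will prompt intact mass measurement. Serine at the site, 80 Da lighter, will lead to an earlier harvest, and another residue to different growth conditions or another host.

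We expect nearly all the pilot protein to shift. On that result, we will produce the labelled batch by the same procedure and report its phosphorylated fraction with the exchange rates.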